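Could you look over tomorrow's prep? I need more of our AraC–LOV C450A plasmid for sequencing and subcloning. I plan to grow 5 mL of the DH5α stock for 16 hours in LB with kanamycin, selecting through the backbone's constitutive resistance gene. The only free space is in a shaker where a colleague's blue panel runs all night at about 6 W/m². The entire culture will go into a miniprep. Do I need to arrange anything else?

Your plan is fine. Overnight blue light at that level does switch this hybrid off despite C450A, which matters when you measure its activity or use it as a light-insensitive control. Here you are only collecting DNA. Kanamycin resistance is expressed independently of AraC, and the plasmid's sequence does not depend on whether the hybrid is active, so foil and extra control cultures would add nothing.

Inoculate from a single colony, use the free shaker position, and do your usual miniprep in the morning.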